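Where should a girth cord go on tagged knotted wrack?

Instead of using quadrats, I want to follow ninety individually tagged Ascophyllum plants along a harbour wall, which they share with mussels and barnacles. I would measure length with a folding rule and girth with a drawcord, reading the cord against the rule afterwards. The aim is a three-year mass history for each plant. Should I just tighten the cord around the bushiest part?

A girth reading includes everything inside the loop, whether you use a cord or a tape. Field experience with Ascophyllum suggests that mussels increase the reading at the bushiest part, and that freeing heavily fouled shoots can break them. The usual equation squares that girth, so a tagged plant could seem to grow and shrink as its mussels come and go.

At every visit, including tagging day, record length and loop all the shoots 2–3 cm above the holdfast with the same pull. Add the bushiest part only while shoots separate harmlessly. Measure, cut, clean and weigh untagged neighbours, then fit log mass against log(length × basal girth). Expect a looser fit than the usual equation gives.

How much error this saves is still uncertain, so try both positions twice on about 20 badly fouled, untagged plants, recording length and breakage. Harvest, clean, remeasure and weigh those too. If the bushiest reading breaks nothing and agrees across repeats and cleaning, prefer it. If only the base does, use the base. If both are inflated, estimate the bias by comparing predicted with actual weights.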